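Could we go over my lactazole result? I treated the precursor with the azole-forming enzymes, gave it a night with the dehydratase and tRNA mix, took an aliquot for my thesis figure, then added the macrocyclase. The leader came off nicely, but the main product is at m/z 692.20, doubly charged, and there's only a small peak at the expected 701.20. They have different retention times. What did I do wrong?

You most likely added the macrocyclase too late. A difference of 9.00 at charge two is 18 Da, or one extra dehydration, and the separate retention times rule out water loss in the source. Lactazole normally keeps Ser4 unmodified in its macrocycle. Given a night without LazC, the dehydratase converts that too, and LazC still cyclizes the result and releases the leader.

Repeat it with all the enzymes and the tRNA mix present from the start, at your usual concentrations. This probably works because LazC captures the right intermediate as it forms. Avoid installing the azoles first and then adding dehydratase and LazC together, which leaves you one dehydration short, at 710.20. Sample at about 1, 3 and 6 hours and overnight, alongside your staged protocol, and extract all three masses. If 692.20 persists, raise LazC two- to threefold or lower the dehydratase.

Check the thesis aliquot before using it, because it probably shows the overdehydrated linear peptide, 90 Da below the four-azole intermediate instead of 72. Finding that extra water loss would also confirm that it happened before cyclization, and MS/MS should locate it more easily there than in the ring. For a replacement figure, run a short time course with everything but LazC and quench when the correct mass peaks. Confirm by MS/MS that the surviving serine is Ser4.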